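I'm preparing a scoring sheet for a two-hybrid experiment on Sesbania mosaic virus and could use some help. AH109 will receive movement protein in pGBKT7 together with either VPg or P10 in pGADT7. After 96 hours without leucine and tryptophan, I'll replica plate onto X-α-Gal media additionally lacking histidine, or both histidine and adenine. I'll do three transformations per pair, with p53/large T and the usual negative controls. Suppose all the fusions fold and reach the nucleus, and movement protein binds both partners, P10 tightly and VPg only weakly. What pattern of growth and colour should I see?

The first thing to consider is whether movement protein fused to the Gal4 binding domain activates the reporters alone. To erase the distinction between your partners, it would have to drive substantial ADE2 and MEL1 expression. Nothing here suggests that, and your bait plus empty pGADT7 control would reveal it directly, just as each prey plus empty pGBKT7 tests the other side.

Carryover and leaky HIS3 expression could also resemble weak binding. A 96-hour colony holds roughly ten million cells or more, and a heavy replica can leave a visible film that divides a few times on stored nutrients. That gives perhaps a fourfold to eightfold increase, whereas sustained growth at even six hours per doubling gives several thousandfold in three days. Light transfers and comparison with the negatives should separate these. If the negatives keep growing without histidine, use the lowest 3-AT concentration that stops them, typically a few millimolar, since more could suppress the VPg signal.

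The reporters have usefully different thresholds. A little HIS3 expression supports growth, while adenine selection demands stronger activation. Blue product accumulates, so weak and strong colours can converge on prolonged incubation. Score at fixed times, such as days three and five.

All pairs should grow without leucine and tryptophan. Movement protein with P10 should grow well and turn blue on both selective media, resembling p53/large T. Movement protein with VPg should grow without histidine, probably more slowly and with paler blue, but show little or no growth when adenine is also absent. Any limited growth there may be pinkish from adenine shortage. Negative controls should show no sustained growth or convincing blue on either selective medium. Score VPg growth on the histidine dropout alone, if above the controls, as a weak positive interaction.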